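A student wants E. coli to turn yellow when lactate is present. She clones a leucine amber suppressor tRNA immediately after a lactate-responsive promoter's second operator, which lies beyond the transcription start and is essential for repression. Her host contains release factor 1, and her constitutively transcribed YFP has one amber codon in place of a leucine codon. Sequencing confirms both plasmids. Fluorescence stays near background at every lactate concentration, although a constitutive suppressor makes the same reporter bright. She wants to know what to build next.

The second operator lies inside the transcribed region, so each suppressor transcript begins with operator RNA.

**Question 1. Why might a correctly assembled plasmid give no signal?**

A foreign 5′ extension can leave a suppressor completely inactive. The design assumes that RNase P will treat it like a natural leader, and that assumption is unsafe, for reasons still unknown. The bright control clears the reporter and points to the tRNA cassette. Deleting the operator would sacrifice repression.

**Question 2. How should she repair the cassette and verify the repair?**

She should leave the operators in place and follow the downstream one with a hammerhead ribozyme, the mature tRNA, a processable 3′ trailer and a terminator. The hammerhead tolerates the upstream RNA, and its 5′ arm should base-pair with the tRNA's first several nucleotides. Above all, it must cleave right before the first tRNA nucleotide, with no added bases at the join.

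She should then assay the original, active-ribozyme and inactive-ribozyme constructs, each with and without lactate, keeping her constitutive control. If only the active version restores induction, rescue depends on cleavage. The remedy is not established beyond one promoter–tRNA combination, and a native leader is only an untested possibility.

**Question 3. Once suppression works, how can she tighten the switch?**

Regulating the tRNA alone may merely double the output on induction. She should put YFP under the same regulator and vary how many leucine codons become stops. In her host, one to three ambers should lower leak severalfold at the cost of roughly half the brightness. Ten sacrifice most of it. A single opal, with its matching suppressor, may lower leak tens of times while leaving about a third.

Working in fluorescence per optical density, she divides a stop-free control's uninduced value by each variant's to obtain leak reduction. Each variant's induced value divided by the control's gives retention. She keeps the lowest stop count that is tight enough, changing to a more sensitive assay if leak becomes indistinguishable from reporter-free cells.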